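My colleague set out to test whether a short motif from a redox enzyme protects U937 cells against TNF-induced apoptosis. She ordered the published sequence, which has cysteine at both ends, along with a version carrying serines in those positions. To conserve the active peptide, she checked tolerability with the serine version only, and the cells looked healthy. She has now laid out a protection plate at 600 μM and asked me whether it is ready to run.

Ordering the printed sequence and clearing it with an inactive analog is common practice, but it verifies neither the compound's identity nor its safety. The published material may have been acetylated and amidated, while an unspecified order arrives uncapped. A peptide with terminal cysteines can protect in the first form and badly injure cells in the second, even when its uncapped serine analog is harmless.

She should postpone the plate and check the paper's methods against her certificate. Ac- and -NH2 indicate caps. If she finds H- and -OH, she should anticipate cell loss with little rescue at 600 μM and reorder both peptides capped.

Support for this warning is sparse, so she needs to test the cysteine peptide itself. She should expose cells to about 10–600 μM without TNF, matching medium, density and time. Only doses where 100 × (treated − blank)/(untreated − blank) reaches roughly 90% qualify. She can then add reduced, capped peptide simultaneously with TNF, equalize reductant across controls, and assess both ATP and dye exclusion.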